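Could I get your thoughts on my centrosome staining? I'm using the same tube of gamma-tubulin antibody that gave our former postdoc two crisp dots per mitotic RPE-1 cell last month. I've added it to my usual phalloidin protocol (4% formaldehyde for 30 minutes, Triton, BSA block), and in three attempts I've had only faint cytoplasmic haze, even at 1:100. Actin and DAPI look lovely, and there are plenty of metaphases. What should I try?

Try methanol fixation. Thirty minutes in formaldehyde often masks gamma-tubulin in the dense centrosome, and your postdoc probably used methanol, so check their notes.

- Plunge coverslips into methanol at −20 °C for 10 minutes, rehydrate in PBS without letting them dry, and block as usual, skipping Triton.
- Use the postdoc's dilution, or 1:500 to 1:1,000, for an hour at room temperature.
- Take z-stacks at 0.3 to 0.5 µm steps, as the poles often lie in different planes.

Methanol ruins phalloidin staining, so if you need actin in the same cells, try just 10 minutes of formaldehyde, or use anti-pericentrin, which tolerates it well. Run a methanol coverslip alongside as your control. If that is blank too, check the secondary, then try a fresh primary aliquot.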